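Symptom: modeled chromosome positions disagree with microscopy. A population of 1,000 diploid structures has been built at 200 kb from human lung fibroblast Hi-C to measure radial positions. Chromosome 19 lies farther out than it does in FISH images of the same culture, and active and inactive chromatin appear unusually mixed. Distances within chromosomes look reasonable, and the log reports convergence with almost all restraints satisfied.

Likely cause: The run may have excluded rare interchromosomal contacts, whose sheer number organizes the nucleus. A cutoff of 0.01, or even 0.008, can do this. The log evaluates only included contacts, so longer optimization will not restore the missing information.

Remedy: Give interchromosomal contacts their own final cutoff of about 0.002, equivalent to two structures per thousand. Do not reject them for being barely sampled. Step down from high probabilities, cycling between contact assignment and coordinate optimization until each step converges.

Verification: Examine radial profiles and compartment separation at the last few cutoffs in independent runs. Differences exceeding run-to-run variation indicate continuing cutoff dependence. Recheck against images excluded from fitting, since 0.002 is supported only by idealized simulations and may not suit noisy maps.

If the problem persists: Supplement scarce interchromosomal data with lamin DamID and FISH restraints, and consider DamID for flattened nuclei. If you change resolution, population size or software, simulate a map from a known population, rebuild it in triplicate at several cutoffs and select one that restores its radial profiles.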